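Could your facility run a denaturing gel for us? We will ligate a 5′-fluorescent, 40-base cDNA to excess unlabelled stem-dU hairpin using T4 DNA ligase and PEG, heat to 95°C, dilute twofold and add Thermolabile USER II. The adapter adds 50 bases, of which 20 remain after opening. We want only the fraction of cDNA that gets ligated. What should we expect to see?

Excess adapter might seem likely to obscure the bands, but it carries no label and will be invisible in our scan.

Your second enzyme will be working in the first one's used mixture, and carryover can leave a reaction far from complete. Here USER II typically opens only about a tenth of ligated product, for an unknown reason. When the next step is library PCR, that loses most of the template, so people purify first.

To distort your answer, though, poor cleavage would have to move molecules between the ligated and unligated counts, and it cannot. Expect unligated cDNA at 40 bases, and ligated cDNA divided between a faint opened band at 60 and a stronger intact band at 90. Each molecule carries one label.

Send the reactions as planned, without cleanup. We will add the two upper bands and divide by the total of all three.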